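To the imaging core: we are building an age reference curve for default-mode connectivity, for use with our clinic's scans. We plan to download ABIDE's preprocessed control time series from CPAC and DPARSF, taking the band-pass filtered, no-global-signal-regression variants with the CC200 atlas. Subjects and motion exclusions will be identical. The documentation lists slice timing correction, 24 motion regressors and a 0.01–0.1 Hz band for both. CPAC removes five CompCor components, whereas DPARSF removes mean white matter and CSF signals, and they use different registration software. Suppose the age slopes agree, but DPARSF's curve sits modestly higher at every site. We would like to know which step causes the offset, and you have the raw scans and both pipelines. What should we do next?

An offset that appears at every site, with matching age slopes, points to something applied uniformly. Identical subjects and exclusions remove sampling as an explanation, and the shared motion model makes an age-dependent motion artefact unattractive.

Registration could shift connectivity by changing how much grey matter falls within each parcel. However, CC200 parcels are large, and I would expect alignment effects to vary with scanner and head size. Slice timing differences should matter little at such slow frequencies, as should dropping a few initial volumes.

The number of nuisance signals has more leverage. With none removed, shared respiratory and vascular fluctuations raise correlations throughout the brain. Two tissue means remove some of that, and five components usually remove more. With many more, the benefit would level off and neural signal would start to go. Both pipelines probably sit where extra regressors still lower correlations, particularly without global signal regression, which fits DPARSF being higher.

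The frequency band also deserves thought. A much higher upper cutoff admits noise that dilutes correlations, while a very narrow band leaves few independent observations and unstable estimates. The listed bands match, but documentation does not establish what the released files contain. A filter that was skipped or differently applied could produce the same uniform offset, and rerunning today's software might conceal that. Fortunately, this can be seen in the downloads within minutes.

I would therefore run one swap on about forty controls spread across sites and ages, replacing CompCor in CPAC with mean white matter and CSF signals while holding everything else fixed. Beforehand, compare the power spectra of both downloads, and confirm that the unmodified CPAC rerun reproduces its released values. I expect the swap to close most of the gap, with moderate confidence, provided the spectra agree. Whatever the cause, the clinic's scans must go through the same processing as the reference curve.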